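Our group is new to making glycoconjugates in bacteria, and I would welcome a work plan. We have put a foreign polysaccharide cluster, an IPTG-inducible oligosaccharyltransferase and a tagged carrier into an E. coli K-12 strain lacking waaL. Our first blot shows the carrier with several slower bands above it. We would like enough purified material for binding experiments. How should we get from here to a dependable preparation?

Find out early whether your strain limits conversion. It looks like a blank background, since disrupted wbbL prevents native O-antigen synthesis and losing WaaL keeps glycan out of lipopolysaccharide. Yet the remaining O-antigen genes can hinder production, so simply scaling up may give you mostly bare carrier.

1. Check the genotype to see which native cluster genes are present.

2. Measure conversion in this strain. On an unsaturated anti-tag blot, calculate G/(G+U), where G is the complete ladder and U is the unmodified band, each corrected for background. Validate the ladder using glycan-specific serum and cells without the transferase. Published values cannot substitute for yours. If conversion is high, as it can be in such hosts, skip to step 6.

3. Establish that the polysaccharide is produced, for instance by immunostaining ligase-positive cells carrying the cluster. This tests synthesis only.

4. If conversion is low, try deleting wbbH through wbbL before optimising induction. Use Lambda Red, then excise the marker. Spare wecA and other genes needed for initiation or precursors. This is potentially your largest gain, on the order of tenfold in sugar yield for PglL with Klebsiella O2 galactan. Evidence beyond that pairing is thin, and neither the mechanism nor the responsible gene is known. The change could backfire if your pathway uses a deleted enzyme, and may not carry over to hosts with other clusters.

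5. Test the two strains side by side with the same plasmids. Start with 1 mM IPTG at an OD600 of 0.6-0.8 and harvest after 10-12 hours at 30 °C. Prepare samples alike, because whole cells, periplasmic extracts and purified protein can give different fractions.

6. Assay purified conjugate sugar per litre, as a better fraction might only reflect less carrier. Choose columns using pilot yields from the strain you will actually use.

7. If conversion is still disappointing, examine glycan supply and the balance of expression, including whether enough transferase is made.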